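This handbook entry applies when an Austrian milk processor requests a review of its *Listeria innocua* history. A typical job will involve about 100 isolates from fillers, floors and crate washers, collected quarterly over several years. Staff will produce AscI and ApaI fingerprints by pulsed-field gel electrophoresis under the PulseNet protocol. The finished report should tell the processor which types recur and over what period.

A report limited to complete profile pairs can miss the plant's longest residents. Some abundant types that recur for years are typeable with AscI but not ApaI.

1. Tally ApaI failures by AscI type and run, to distinguish affected types from bad gels.
2. Digest fresh, well-washed plugs of a few failures with each enzyme beside an ApaI-cuttable control, to test the preparation.
3. If the control fails, correct and repeat, since the check is uninformative. If everything cuts, use fresh plugs with both enzymes.
4. If only the suspects fail ApaI again, try typing the collection by AscI first, to preserve their dates. Add "ApaI non-typeable", which different sequence types share and which therefore proves no identity.
5. List persistent types with and without them, to reveal what exclusion hides.

After such a repeat, you may write, "These isolates were non-typeable with ApaI, in all likelihood a strain characteristic." Writing "Methylation blocked digestion" goes too far, since poor lysis or carried-over inhibitors could also be responsible. Issue the list that retains every good AscI pattern.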